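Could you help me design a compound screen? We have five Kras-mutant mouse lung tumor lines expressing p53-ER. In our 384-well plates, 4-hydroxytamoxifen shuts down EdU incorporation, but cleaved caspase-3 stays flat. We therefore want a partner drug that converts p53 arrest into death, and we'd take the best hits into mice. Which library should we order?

First find out whether p53 alone kills your lines in 3D Matrigel, running monolayers in parallel. Plastic can conceal apoptosis that occurs in gels and tumors, so you risk screening for something p53 already does in mice.

Seed roughly 5,000 cells per coverslip chamber in chilled Matrigel and medium (3:2), set at 37°C, and feed. Two days later, begin daily 100 nM 4-hydroxytamoxifen or vehicle, including fusion-free controls in both formats. After 72 hours, image calcein AM and ethidium homodimer through undisturbed gels, because recovering cells can discard dead ones. Use companion wells for cleaved caspase-3 and EdU.

Within each format, look for increases over vehicle in both dead / (live + dead) and caspase staining, beyond just the cores of large colonies. If only gels show them, redesign the screen around enhancing existing killing in 3D. If neither format does, your premise is stronger.

Experience elsewhere is mixed, so verify this across your five lines, ideally with tumor TUNEL and Ki67, before buying a library.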